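Paired fluorescent dyes are used to trace what algal cells take into vesicles. After a short pulse, many vesicles hold just one dye, as though sorted, probably because the wall delays the dyes unequally. One probe's arrival is no guarantee of another's.

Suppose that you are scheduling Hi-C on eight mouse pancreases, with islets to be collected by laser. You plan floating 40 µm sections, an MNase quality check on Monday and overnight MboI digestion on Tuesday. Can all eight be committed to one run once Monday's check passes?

Here too, one reagent vouches for another across a barrier that may slow them differently. With fixed tissue as the wall and enzymes as the dyes, all eight could pass and still yield few contacts. In liver, MboI digests poorly above 10 µm while MNase succeeds, possibly through easier diffusion. The algae get longer loading in the cold, but the known remedy here is thinner sections. Pancreas needs a pilot first.

1. Start with the liver fixation, 1% paraformaldehyde for 4 h at 17°C.
2. Cut at 10, 20 and 40 µm.
3. After lysis, apply 1.2% SDS for 1 h at 65°C, which thin liver tolerates, then 1% Triton X-100.
4. Digest with MboI and compare smears.
5. Schedule the eight at a thickness that digests well, expecting about 10 µm.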